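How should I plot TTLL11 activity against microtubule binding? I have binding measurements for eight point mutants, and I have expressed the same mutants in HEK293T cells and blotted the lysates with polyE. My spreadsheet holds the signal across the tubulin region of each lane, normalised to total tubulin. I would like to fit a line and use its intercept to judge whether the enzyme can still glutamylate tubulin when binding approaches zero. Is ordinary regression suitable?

Remeasure the activities before fitting, because your boxes can create a positive intercept by themselves. In HEK293T cells, TTLL11 glutamylates an unidentified protein that migrates between α- and β-tubulin. PolyE detects it, and it persists in binding-defective mutants. If it supplies a fraction f of the wild-type signal and stays constant, true activity r reads as f + (1 − f)r. A mutant that leaves tubulin untouched would therefore score f. Subtracting an inactive control cannot help, since active TTLL11 makes this signal.

1. Run your mutants beside wild type, empty vector, catalytically dead E441G and binding-defective I594W. Choose a load in the linear range of a wild-type dilution series.
2. Use a 10% gel with 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% SDS of a tubulin-separating grade, such as Sigma L5750. Run it in 50 mM Tris, 384 mM glycine and 0.1% SDS, initially at 150 V for 80 minutes.
3. Keep polyE, since GT335 misses this activity in these cells.
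4. Most importantly, locate α and β with their own antibodies, ideally on the same membrane. The first polyE band below α may be the unknown protein.
5. Box all three bands separately. If they overlap, load less or run longer.
6. Calculate R as β polyE divided by total tubulin. Here α is mostly tyrosinated and is a poor substrate, although coexpressing VASH2/SVBP strengthens its signal.
7. At comparable enzyme expression, calculate (R_mutant − R_empty)/(R_wild-type − R_empty). List the middle band separately.
8. Check that I594W loses β signal and keeps the middle band. If it resembles wild type, revisit your assignments.

Now plot the β values against binding and see whether a line is appropriate. Evidence for the middle band is qualitative, so estimate its share from your own blot, and confirm any residual activity with purified enzyme and microtubules.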